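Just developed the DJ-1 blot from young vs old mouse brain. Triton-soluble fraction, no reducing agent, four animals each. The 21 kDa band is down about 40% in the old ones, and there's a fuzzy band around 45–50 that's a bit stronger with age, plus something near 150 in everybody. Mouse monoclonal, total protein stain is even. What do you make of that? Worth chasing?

It's worth one control experiment, but I suspect both upper bands are endogenous mouse immunoglobulin detected by your anti-mouse secondary. Intact IgG runs near 150 kDa and heavy chain near 50, and brain IgG can rise with age. Free heavy chain should be scarce without reduction, though, so a DJ-1 dimer remains possible.

1. Run a secondary-only blot at the same exposure. Any band that persists isn't evidence of DJ-1. A knockout-validated rabbit antibody with a cross-adsorbed secondary avoids the problem, and perfusing future animals reduces blood IgG.

2. Compare samples with and without 100 mM DTT. A disulfide dimer should disappear as the 21 kDa band grows, whereas IgG should lose its 150 kDa band and gain at 50 and 25. If it looks like a dimer, confirm it in tissue homogenised with 20 to 50 mM NEM to block disulfide formation during preparation. DTT might also unmask oxidised monomer that the antibody missed. If the monomer gains much more than the dimer loses, run a diagonal gel (separate unreduced, reduce the excised lane, then rerun and blot). Monomer stays on the diagonal, while former dimer drops below it.

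3. Blot the Triton pellet and a whole SDS homogenate, both reduced. This separates a move into insoluble material from lower total DJ-1.

The 40% drop is the more interesting result, since IgG doesn't explain it. Plot the individual animals and check that the signal is in the linear range. For now, call it a decrease in soluble monomer immunoreactivity.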